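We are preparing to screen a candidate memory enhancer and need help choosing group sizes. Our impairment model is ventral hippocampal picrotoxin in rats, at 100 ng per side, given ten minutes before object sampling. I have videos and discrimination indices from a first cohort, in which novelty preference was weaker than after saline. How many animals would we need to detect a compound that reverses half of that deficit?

Most people would halve the deficit and enter it into a power calculator. However, even 100 ng ventrally can leave most rats with seizure signs and reduce sampling, so your screen might reward an anticonvulsant as a memory enhancer.

Not every laboratory sees this, so inspect your footage first. Count wet dog shakes, wild running and clonic episodes, compare sampling against saline, and plot each rat's deficit against both measures. If either confound appears, pilot lower doses. Base your group sizes on whatever impairment remains with normal sampling and no signs.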